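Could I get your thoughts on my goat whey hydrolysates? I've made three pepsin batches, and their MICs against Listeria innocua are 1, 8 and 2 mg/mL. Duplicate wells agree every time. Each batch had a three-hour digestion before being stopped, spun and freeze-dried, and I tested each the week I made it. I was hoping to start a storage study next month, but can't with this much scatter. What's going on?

My first suspect is variation between assay days, since each batch was tested separately and duplicate wells share an inoculum. Only the 8 stands out, as 1 and 2 are within normal error.

Test all three together on two or three days, with a counted inoculum of 5 × 10⁵ CFU/mL and a reference antibiotic.

1. If they converge, it was the assay. Standardise culture age, broth and reading time.
2. If the gap persists, compare digests on a gel. Whey pushes the pH up, so hold it at 2.5 and fix the whey lot and enzyme ratio.
3. If the gels match, measure peptide content, since salt, lactose and moisture distort powder weights.

For the storage study, pool the good batches and keep reference aliquots at −80 °C for every plate.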